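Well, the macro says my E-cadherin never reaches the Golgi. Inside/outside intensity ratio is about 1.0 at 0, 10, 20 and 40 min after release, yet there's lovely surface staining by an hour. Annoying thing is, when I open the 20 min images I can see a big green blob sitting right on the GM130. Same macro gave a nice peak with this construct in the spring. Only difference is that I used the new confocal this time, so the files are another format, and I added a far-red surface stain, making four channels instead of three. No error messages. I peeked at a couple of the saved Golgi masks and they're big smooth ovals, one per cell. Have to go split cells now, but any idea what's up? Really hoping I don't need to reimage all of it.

Your macro is almost certainly making its Golgi mask from the wrong channel, so you shouldn't need to reimage. One big smooth oval per cell sounds like nuclei, and the new format or fourth channel has probably put the nuclear stain where GM130 used to be. A macro that picks channels by number would carry on without complaint.

When you're back from splitting:

- Open one 20 min file using the same importer as the macro and note the channel order. Overlay its saved mask on the nuclear stain to confirm.
- Correct all the channel assignments, including E-cadherin and whatever defines the cell outline, since those may have moved too.
- Rerun a few 0 and 20 min images. The masks should follow GM130, and the ratio should rise well above 1 at 20 min. Then rerun the whole batch.

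If the masks still look wrong with the correct channel, compare bit depth and pixel size with the spring files. Fixed thresholds, blur radii and size filters may need rescaling. At worst, you can outline the Golgi by hand on the GM130 channel.

The green blob on GM130 and the later surface staining say the trafficking worked. To catch this next time, have the macro ask for channel order and save a mask overlay for each image.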